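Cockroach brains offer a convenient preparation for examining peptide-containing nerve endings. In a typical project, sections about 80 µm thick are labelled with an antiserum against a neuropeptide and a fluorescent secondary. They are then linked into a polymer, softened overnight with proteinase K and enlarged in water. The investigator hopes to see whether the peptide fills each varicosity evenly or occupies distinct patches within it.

Such fine detail needs a strong signal, yet the direct route often gives a weak one. Embedding and proteolysis remove label, and tripling each dimension spreads the rest through 27 times the volume. It is tempting to think that nothing stainable survives the enzyme. In fact, remaining epitopes or antibody fragments can take up enough new label to improve the image substantially.

Plan a second staining before the gel goes into water. Rinse away the protease with PBS and reapply the antiserum at the dilution and for the time first used. Wash, incubate in secondary at 1:250 for two days at 4 °C, wash again and expand. Set aside at least four additional days.

The practice rests on qualitative experience in bees, and a particular peptide may not survive, especially under harsher digestion. Divide one brain's sections among single staining, full restaining, secondary-only restaining and a control never given primary. At equal settings and depths, multiply each background-subtracted mean intensity by the cube of that gel's expansion factor. Keep the second round if it adds specific signal that you need.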